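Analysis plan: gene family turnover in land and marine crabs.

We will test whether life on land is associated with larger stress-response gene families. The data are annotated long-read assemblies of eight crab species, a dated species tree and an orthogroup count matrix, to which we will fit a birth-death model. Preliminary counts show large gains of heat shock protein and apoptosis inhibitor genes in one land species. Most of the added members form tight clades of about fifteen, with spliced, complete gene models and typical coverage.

Before fitting the model, we will identify the repeated unit around each tight clade and compare its copy number with the clade's size. A large DNA virus integrated fifteen times could add fifteen members to several families at once, and the model would score them as host duplications. Introns, complete reading frames and typical coverage would not expose this.

1. We will compare the loci with available endogenous virus and repeat sequences and align their flanks. Similarity extending through neighboring genes will be investigated as a possible larger element before anything is purged as a haplotype.

2. We will collect genomic BLASTN matches to each shared region, build a consensus and extend it stepwise until both termini appear. We will allow hundreds of kilobases and seek support from three loci throughout. Contigs will not be filtered by resemblance to known viruses, which could discard the host-like regions.

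3. We will annotate the consensus, including spliced genes, and seek viral polymerase, capsid and envelope genes with protein and profile searches, because amino acid identity may be below 30%.

4. We will map the consensus back, choosing a cutoff from the observed identity distribution. Above 95% may suit recent insertions. Each candidate must fall within a match to be assigned to the element.

5. Element copy number will be total nonoverlapping matched length divided by consensus length. We will cross-check it against half the number of element-host junctions, including any in telomeric repeats.

6. We will screen all eight species, since relatives can carry very different amounts of one virus. Virus-borne genes will be reported separately and removed from the matrix, and ambiguous fragments marked unresolved. The remainder will be assessed for allelism and duplication.

How often viruses inflate such counts is unknown, so we will fit both the original and corrected matrices to see the effect here. Old, degraded insertions may resist reconstruction. Copies in ordinary host sequence with no link to an element will remain host genes.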